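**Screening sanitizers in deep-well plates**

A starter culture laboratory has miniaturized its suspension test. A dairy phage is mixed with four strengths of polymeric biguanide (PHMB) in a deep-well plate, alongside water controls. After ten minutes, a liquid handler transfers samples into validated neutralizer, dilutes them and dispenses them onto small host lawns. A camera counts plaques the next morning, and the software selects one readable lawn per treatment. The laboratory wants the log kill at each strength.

A plaque marks one infectious unit, which may be a single phage or a whole cluster. PHMB can gather intact phages into clusters, and groups of a hundred would, in principle, imitate two logs of kill. Neutralizer validation misses this because its phages never meet active sanitizer.

Reprogram the run to reveal erratic titers:

1. Sample at 0, 2, 10, 20 and 30 minutes in three independent runs, diluting immediately 50-fold into neutralizer.
2. Count every tenfold dilution, continuing beyond the first expected blank.
3. Convert each separately: PFU/mL = plaques × 50 ÷ (mL plated × dilution), where PFU means plaque-forming units.
4. Confirm that counts drop about tenfold per step and that titers never climb over time by more than the water controls vary.

If either condition repeatedly fails, report inactivation as unquantifiable, with aggregation suspected. Give the highest well-supported titer from ten minutes onward as minimum survival. Otherwise, report log₁₀(control titer ÷ treated titer) as a PFU reduction. Stable clusters could pass both checks, so seek electron microscopy before claiming destruction.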